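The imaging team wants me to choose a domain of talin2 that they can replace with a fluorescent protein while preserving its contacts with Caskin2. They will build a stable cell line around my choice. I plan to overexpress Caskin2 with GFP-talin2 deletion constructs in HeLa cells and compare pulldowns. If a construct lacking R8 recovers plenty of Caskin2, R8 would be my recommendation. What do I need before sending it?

I need evidence about R8 itself. In COS-7 overexpression pulldowns, talin1 without R8 recovers more Caskin2 than intact talin1, although R8 binds Caskin2 directly. It is not established that talin2 in HeLa cells does likewise. If it does, my best-looking construct would lead the team to cut out a contact they want preserved.

First, I will run GFP, intact talin2 and the deletion together. Each gets normal Caskin2 and Caskin2 lacking residues 1183–1202, which disables its talin-binding motif. I will confirm similar inputs and divide recovered Caskin2 by captured bait, since extra bait could account for a darker band. If a gain vanishes, I will interpret the corrected signal.

Next comes the reading. Reduced binding means R8 contributes, so I choose elsewhere. If the deletion also captures the motif mutant, I suspect stickiness or a second interface and go straight to the isolated domain. If motif-dependent binding stays or increases, R8 remains a candidate site and I look for others.

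That search will also help me pick an alternative. I will model the motif against each domain separately with AlphaFold Multimer and look for low predicted aligned error between chains across the five top models. I will trust the ranking only if it distinguishes a known binder from a non-binder. Then I will pull down with fragments covering R8, the other candidates and a predicted non-binder. Those results implicate regions only, and lysate could supply a bridging protein.

Finally, and most importantly, I will test purified, unmutated talin2 R8 against both purified Caskin2 versions. Motif-dependent binding would establish a direct site, whatever the deletion does to the whole protein, and R8 would have to stay.

I will recommend a domain for replacement only when its deletion preserves motif-dependent binding and the domain itself tests negative alongside a working positive control.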